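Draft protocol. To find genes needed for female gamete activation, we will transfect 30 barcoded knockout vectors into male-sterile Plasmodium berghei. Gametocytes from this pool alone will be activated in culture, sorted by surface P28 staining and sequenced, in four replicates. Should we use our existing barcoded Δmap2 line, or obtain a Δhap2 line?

Comments. The design trusts a deletion to remove just one function, although functions often share parts. In bacteria, deleting a dispensable gene can prove impossible, possibly because it lowers the expression of essential neighbours.

For Δmap2, the concern arises after fertilization. In crosses, its barcode share becomes low and erratic in mosquitoes, possibly through faulty sporozoite development, so Δhap2 is preferred for transmission screens. Your cultures contain no fertile males, however. No zygotes will form, and a defect in their descendants cannot touch your counts.

1. Keep the Δmap2 line.
2. Activate and sort as drafted.
3. Compare each target's frequency in stained cells with its frequency in the input.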